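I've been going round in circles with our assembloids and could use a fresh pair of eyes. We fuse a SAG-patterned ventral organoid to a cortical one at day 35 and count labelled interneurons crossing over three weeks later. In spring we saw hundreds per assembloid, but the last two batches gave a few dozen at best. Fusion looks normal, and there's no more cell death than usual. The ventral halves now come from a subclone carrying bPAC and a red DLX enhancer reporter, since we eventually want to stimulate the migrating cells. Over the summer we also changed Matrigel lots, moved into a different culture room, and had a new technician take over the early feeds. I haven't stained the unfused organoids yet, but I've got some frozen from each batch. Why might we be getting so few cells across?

My best bet is that bPAC is undermining ventral patterning, so you are making fewer interneurons. It has some activity in the dark and responds to ordinary room and hood lighting, which may have increased with the new room or longer feeds. The resulting cAMP activates PKA, which promotes GLI3 repressor formation downstream of where SAG acts. Your bPAC needn't be in the cilium for this, since prolonged activity in the cytosol can also dorsalise organoids. They could look healthy and fuse normally while being largely dorsal.

Stain the frozen organoids from spring and both poor batches together for NKX2.1, PAX6, DLX2 and FOXG1. Less NKX2.1 would confirm a patterning problem, even if PAX6 hasn't risen, while FOXG1 loss would point to failed forebrain induction. If patterning is off, run the parental line and subclone side by side, each under normal lighting and in darkness with red-light feeds, using fresh SAG. Check GLI1 and NKX2.1 by qPCR about a week or two into SAG treatment, without waiting for fusion.

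Rescue in darkness means you need light-safe handling. If the subclone fails even in darkness, suspect dark activity or the clone itself, so check its karyotype and try a lower-expressing clone, the less leaky F198Y variant or inducible bPAC. If the parental line fails too, go through SAG dose and timing with the technician, since a small handover difference could do it.

If the ventral halves look properly patterned, suspect the label next. The new reporter may be dimmer, silenced or more selective than what you counted in spring. Plenty of DLX2 or GABA-positive cells without red signal would reveal that, and an antibody against the fluorophore may recover your counts. If labelled cells are abundant but stay on the ventral side, try keeping the assembloids dark, since cAMP also affects migration. I would test the Matrigel lot last, given the normal fusion.

For the eventual stimulation experiments, delivering bPAC by a DLX enhancer virus after patterning would avoid the early exposure altogether. Meanwhile, keep the current cultures shielded from light.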